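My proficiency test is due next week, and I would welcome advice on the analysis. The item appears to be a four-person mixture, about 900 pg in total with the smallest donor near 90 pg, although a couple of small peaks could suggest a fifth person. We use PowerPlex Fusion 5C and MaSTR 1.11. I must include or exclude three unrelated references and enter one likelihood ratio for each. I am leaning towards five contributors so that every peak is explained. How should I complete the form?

Enter the Overall LR for each reference, after running the item as both four and five people. Although MaSTR calls it "sub-sub-source", it addresses whether the person contributed at all, by averaging whole-profile LRs across contributor positions.

Copying the Simple ("sub-source") figure could fail you. When four donors are modelled as five, someone absent from the sample scores anywhere from around ten thousand to tens of billions on Simple, while Overall stays close to or under 1.

1. Rehearse on a known four-person mixture at four and five, with its donors and many simulated non-contributors. Confirm that only Simple inflates, and that no more than roughly 0.1% of non-contributors reach an Overall LR of 1,000.
2. Analyse the test item at both counts. Keep the five-person run, since Overall drops most genuine minor or equal donors below 1 when the model is one person short.
3. Compare the calls. Whether this improves answers on a blind sample remains unsettled, but it shows which ones rest on your count.

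Submit the Overall LRs for the count the profile best supports, and describe any differing call in the comments.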